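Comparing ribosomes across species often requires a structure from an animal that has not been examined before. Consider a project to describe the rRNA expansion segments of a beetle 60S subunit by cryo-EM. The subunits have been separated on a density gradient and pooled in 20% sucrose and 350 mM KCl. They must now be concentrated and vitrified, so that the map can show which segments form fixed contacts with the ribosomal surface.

A subunit map can reach 2 Å in its core while its periphery has been disordered by sample preparation. Removing sucrose, the customary way to improve contrast, can promote both this damage and aggregation, and continuous carbon does not guarantee protection. A lost contact could then be mistaken for a species difference.

Sucrose is therefore retained at two stages. First, the pool is diluted sixfold to 12% sucrose and 100 mM KCl and ultrafiltered to about 2 µM. The relation (6 × target − pool)/5 gives a diluent of 10.4% sucrose and 50 mM KCl, supplemented with 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT. Second, the stock is diluted tenfold with sucrose-free buffer just before plunging, which carries 1.2% onto the grid.

These values derive from sparse work on human subunits, so nearby concentrations should be screened for insect material. Where segments are missing, the preparation is repeated with more sucrose, and maps are compared at matched particle numbers near 6 Å. Restored density indicates an artefact, while persistent weakness may reflect real movement.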